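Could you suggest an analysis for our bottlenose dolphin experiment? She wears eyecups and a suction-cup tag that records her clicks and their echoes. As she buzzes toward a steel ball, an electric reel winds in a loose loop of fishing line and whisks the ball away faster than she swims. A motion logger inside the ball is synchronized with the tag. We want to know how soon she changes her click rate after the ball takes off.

Take the start time from her echoes. The logger fires while the reel is still tightening the line and turning the ball, which barely alters what she hears. That stage can last as long as her reaction, so including it could double your answer.

Bandpass the audio around her clicks and take the Hilbert envelope. Plot the segment following each click as a column at that click's time, with range = sound speed × delay / 2. In this echogram, the ball's range falls and then rises in a V. Set time zero at the apex, and discard gradual or hidden turns.

Next, find the first 50 ms bin after zero in which the proportion of lengthening click intervals exceeds chance. Estimate chance from 1,000 random trial pairings, applying one trial's delay from buzz start to apex to the other's buzz.

Use the logger for pull strength, calculated as gravity-free root-mean-square acceleration over 500 ms from the first transient.

That she misses the early motion is an inference, so measure the logger's lead and check that echo strength and slope hold steady throughout it.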